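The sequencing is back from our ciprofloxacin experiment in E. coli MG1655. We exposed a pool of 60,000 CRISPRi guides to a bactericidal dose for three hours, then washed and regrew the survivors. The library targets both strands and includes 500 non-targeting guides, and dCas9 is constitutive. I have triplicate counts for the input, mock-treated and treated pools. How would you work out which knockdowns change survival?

Separate the guides by strand first, and keep both sets. Coding-strand guides repress strongly, so those against ribosomal genes will largely be gone already. Template-strand guides give these dosage-sensitive genes a survivable partial knockdown. Discarding them would hide hits, and using them as controls would skew your null.

Using frequencies, calculate log2(mock/input) for growth and log2(treated/mock) for drug response. Score genes from coding-strand guides when at least two have mock counts high enough for replicates to agree. For essential genes that lost them, report labeled template-strand scores, treating flat ones as unresolved.

Against the non-targeting guides, calculate Z = (gene mean − null mean)/null standard deviation and run Mann-Whitney tests with false discovery correction.

Then plot template-strand guides by function. Expect ribosomal genes to rise together, since reduced translation tends to protect against killing, although direct evidence comes from another species.

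Look for a modest growth cost as support for knockdown. Because slow growth can itself mimic enrichment, confirm with absolute colony counts, using inducible knockdowns at about 50–90% of unstressed control fitness.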